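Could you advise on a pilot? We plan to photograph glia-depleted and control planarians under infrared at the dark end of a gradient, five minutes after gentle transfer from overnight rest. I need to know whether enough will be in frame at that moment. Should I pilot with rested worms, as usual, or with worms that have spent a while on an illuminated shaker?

Your usual pilot tests an impaired system at its ease, which can conceal a weakness that emerges only under load. Indeed, worms without glia can seek darkness almost normally when rested, yet lag or fail after about 20 minutes of shaking under direct light, possibly because neural waste builds up. A study of glial function would need assays before and after that treatment.

But concealment misleads only when the conclusion extends beyond the conditions tested. Your photographs will also be of rested worms, so a deficit after stimulation, however real, cannot change your count.

Use the ordinary pilot. Rest both groups overnight, place them gently in the middle of the same gradient, and count those in frame at five minutes. Use those fractions to decide how many worms to prepare.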